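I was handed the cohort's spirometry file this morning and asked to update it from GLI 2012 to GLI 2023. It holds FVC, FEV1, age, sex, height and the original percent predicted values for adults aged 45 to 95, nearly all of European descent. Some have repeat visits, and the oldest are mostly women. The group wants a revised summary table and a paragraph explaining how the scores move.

My instinct is to write that everyone goes up, since Europeans had the largest predictions and pooling should pull those down. But that only follows if the new equation averages the old ones, and it was actually refitted. Each ancestry group got one weight per sex for all ages, leaving Europeans dominant among the oldest. A curve fitted that way can mistake a changing mix for slower decline, and nothing keeps it inside the earlier range.

Before anything else, then, I will plot both predictions across our ages and heights for each sex and find the crossings. For FVC, I expect GLI 2023 to overtake the European value near 78 for a 163 cm woman and 91 for a 177 cm man, and earlier for taller people. FEV1 should be less affected.

Next I will multiply each old percentage by old prediction / new prediction. Our younger members should gain, those near the crossing should barely move, and those beyond it should lose. One overall mean would hide that, so my table needs age bands within each sex.

The repeat visits need a slope check. With P as predicted volume, I will compute 100 × [P(age) − P(age + 1)] / P(age). The 2012 groups share an age curve, so disagreement among them means I have a bug. GLI 2023 should decline more slowly from the early fifties, which means someone tracking the old curve will slide downward in z score later on.

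If I can get the reference counts, I will divide each group's weight × count by the summed products in each age band and look for trending shares. That would support the weighting explanation, although confirming it would take a refit.

Last, I will rerun everything with GLI 2012 Other, which averages the four groups and retains their trajectory. If conclusions differ, it goes beside the recommended GLI 2023 results. I cannot say which is truer in the very old, because reference data there are thin and I am only comparing equations.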